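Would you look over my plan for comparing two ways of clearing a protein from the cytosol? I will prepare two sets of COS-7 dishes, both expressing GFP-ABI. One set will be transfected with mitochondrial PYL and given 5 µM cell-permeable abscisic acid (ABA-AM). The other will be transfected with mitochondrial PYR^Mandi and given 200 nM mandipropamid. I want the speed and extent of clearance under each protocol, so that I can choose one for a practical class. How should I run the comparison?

Your design is fine at the doses you propose. These two systems become troublesome when they share a cell, because micromolar ABA-AM can weakly activate PYR^Mandi as well as PYL. In your plan, each dish contains one receptor and receives only that receptor's ligand. ABA-AM never meets PYR^Mandi, so there is no need to reduce it to 200 nM on that account.

Here is how I would proceed.

1. Seed both sets from the same culture and transfect them on the same day. Use the same mitochondrial anchor and the same ratio of receptor plasmid to ABI plasmid.
2. Include vehicle dishes for each set, matching the solvent concentration to the corresponding treatment.
3. Select cells with similar GFP brightness and, if the receptors are tagged, similar receptor expression. A cell with too little anchor cannot clear its cytosol fully.
4. Keep temperature and microscope settings constant. Record a minute of baseline, add the ligand with the same mixing technique each time, and image until the signal levels off. Take frames often enough to catch several points during the fall.
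5. Measure a cytosolic region free of mitochondria. Subtract the background and divide by the baseline value, using vehicle cells to correct for bleaching.
6. Calculate the fraction cleared as one minus the final normalized intensity. Take the half-time as the time needed to complete half of that fall.
7. Repeat on independent days, and summarize each day before comparing the protocols.

Report each result with its dose, since you are comparing two practical recipes and not the receptors' intrinsic affinities. Run the experiment as planned, and choose the protocol that gives clear, repeatable clearance within your class period.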